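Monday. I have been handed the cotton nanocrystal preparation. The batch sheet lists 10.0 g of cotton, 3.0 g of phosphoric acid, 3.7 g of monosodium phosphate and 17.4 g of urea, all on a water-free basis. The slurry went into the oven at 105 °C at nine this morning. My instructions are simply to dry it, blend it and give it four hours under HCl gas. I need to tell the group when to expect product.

It will look dry tomorrow, but where will the urea be? There is no wash before the reactor, and urea decomposes slowly below its melting point. Probably more than half will still be in my dish. Undercured cotton goes black almost on contact with HCl gas, without any heating, and I could not wash that damage out.

I therefore need an endpoint from the balance. My solids total 34.1 g. Subtracting the urea leaves 16.7 g, a ratio of 0.49, and retained ammonia should add a little. I will keep the vent open and plot net mass every morning and evening. The linear loss may end on Tuesday night, but I must also wait for the labile products to go. Once the plot is almost flat I will stop, since further ammonia loss would acidify and brown the cotton.

I will tell the group to expect hydrolysis on Thursday. After blending and conditioning to about 6% moisture, I will gas a spatula tip first. If that blackens, the batch returns to the oven.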